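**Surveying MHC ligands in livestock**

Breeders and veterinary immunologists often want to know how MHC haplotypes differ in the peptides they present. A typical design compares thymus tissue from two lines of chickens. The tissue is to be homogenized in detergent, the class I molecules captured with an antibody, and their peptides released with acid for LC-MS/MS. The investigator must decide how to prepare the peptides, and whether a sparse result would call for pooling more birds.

The number of peptides identified depends on what enters the ion source alongside them. Conventional C18 desalting carries over detergents and polymers, which suppress peptide ionization and compete for fragmentation. A nearly empty result can therefore conceal hundreds of identifiable peptides.

Hydrophilic interaction chromatography on polyhydroxyethyl aspartamide (PHEA) removes these contaminants. It roughly triples identifications in heavily contaminated class I preparations from human cell lines. For chicken tissue, it is a reasonable starting point whose benefit is unmeasured.

Dried peptides are dissolved in 10 µl of 200 mM ammonium formate, mixed with 90 µl of acetonitrile, and loaded onto a rinsed 10 µl PHEA tip equilibrated in binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3). After a 100 µl wash with that solvent, they are eluted twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid.

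Clean the thymus samples this way, and inspect the first run for detergent peaks or 44 Da polyethylene glycol ladders overlapping the peptides. If any remain, pass the remainder through a fresh PHEA tip before pooling more birds.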